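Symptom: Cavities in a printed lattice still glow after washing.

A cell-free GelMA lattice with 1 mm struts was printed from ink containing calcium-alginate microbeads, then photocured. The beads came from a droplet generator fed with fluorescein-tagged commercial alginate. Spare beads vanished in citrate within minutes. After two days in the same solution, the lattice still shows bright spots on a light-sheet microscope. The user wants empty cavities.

The beads have probably liquefied, leaving long chains caged in the GelMA. Loose beads face no such barrier. Remake the beads from shorter alginate: stir a covered 20 mg/mL solution at 80 °C for three days, aiming for about 16 kDa, then dialyze (3.5 kDa cutoff) and freeze-dry. Soak the new lattice in 55 mM citrate in phosphate-buffered saline for 48 hours at 37 °C. Success varies among labs and may not extend to your geometry, so image strut centers before and after soaking, alongside an unheated-alginate control.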